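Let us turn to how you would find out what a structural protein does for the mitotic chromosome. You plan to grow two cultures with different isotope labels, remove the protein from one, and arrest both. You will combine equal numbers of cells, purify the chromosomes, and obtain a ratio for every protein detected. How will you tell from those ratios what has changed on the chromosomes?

Core histones travel with DNA, so their ratios depend on how much chromatin each culture puts into your final sample. Equal cell counts do not guarantee equal chromatin. That is why you read the histones before you normalize anything.

Deplete the condensin subunit SMC2 in chicken DT40 cells, mix early, and nearly half the histones seem to be gone. Per unit of DNA, they are still there. You will be tempted to divide by H4, but that alone leaves uninterpretable results, and we do not know why. Deplete SMC5 instead, and there is no general fall. The evidence is limited, and neither the cause nor the reach of the effect is established, so check every perturbation.

If your raw histones balance, carry on with early mixing. If they move together, go back to the bench. Start with cultures at least 80% mitotic, isolate their chromosomes separately and identically, measure DNA with PicoGreen, and combine equal amounts. Should the histones still disagree, recheck the assay and consider a real change. Once they agree, divide each protein's ratio by that of H4.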